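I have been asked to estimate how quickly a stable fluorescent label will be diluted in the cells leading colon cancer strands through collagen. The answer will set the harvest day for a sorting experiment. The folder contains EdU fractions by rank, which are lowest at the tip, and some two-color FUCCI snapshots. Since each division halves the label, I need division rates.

Converting EdU straight into rates could make me harvest too late. Cells can replicate behind, advance during G2, and divide most often in front, so leaders also change identity. FUCCI obscures this by merging S and G2.

I will score G2 as cytoplasmic cyclin B1 without phospho-histone H3 and see whether G2/S rises tipward. Fixing immediately after 15- to 120-minute EdU pulses will show whether older, unlabeled G2 cells lie foremost. Reports conflict, so I will check by tracking cells live and counting divisions per cell-hour before choosing a day.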